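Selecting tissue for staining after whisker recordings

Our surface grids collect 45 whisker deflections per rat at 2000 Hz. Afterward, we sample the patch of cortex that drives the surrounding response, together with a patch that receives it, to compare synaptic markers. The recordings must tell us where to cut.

1. Fit a General Linear Kalman Filter to each deflection separately, with both adaptation constants at 0.02 and eight lags for 4 ms delays. Fitting deflections jointly at this rate can overfit and select the wrong tissue.

2. Average squared partial directed coherence across deflections, then rank patches by summed outflow. Averaging suppresses false links, and slightly late peaks matter little for dissection.

3. Before cutting, check the leader and its strongest recipient against anatomy and nearby settings. These defaults are provisional, and good fit cannot expose a wrong network.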